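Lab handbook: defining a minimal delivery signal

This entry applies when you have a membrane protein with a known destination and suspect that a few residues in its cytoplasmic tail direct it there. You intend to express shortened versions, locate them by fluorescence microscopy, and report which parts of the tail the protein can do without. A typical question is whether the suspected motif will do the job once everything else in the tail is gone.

Most people would first cut at the end of the last transmembrane helix, attach the motif, and read retention in the endoplasmic reticulum (ER) as a negative. That cut can also remove a flanking basic residue. For tailless rhodopsin in wild-type mouse rods, losing this one lysine makes a working motif look inactive. The effect is unsettled for other proteins and cultured cells, so treat it there as a possible confound.

1. Find the native lysine or arginine on the cytoplasmic side of the helix, and keep it by default. This is the most important choice, and it costs only a slightly different primer.

2. Make four versions: the flush cut, the cut plus motif, a short native stub with the basic residue, and the basic residue plus motif. Together they separate the residue's effect from the motif's.

3. Place a small tag on the opposite terminus, so that it does not alter the junction under test.

4. Measure destination signal as a fraction of total cell signal. Include full-length, untargeted and ER-resident references so that you can recognize partial rescue. For rhodopsin, rescue means about a third arriving.

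5. For proteins other than rhodopsin, also make alanine plus motif. The basic residue might help seat the helix, or it might give trafficking machinery the spacing or context to bind. The native residue covers both possibilities, while alanine guides further design. Keep the basic residue if it alone rescues, optimize spacing if both rescue, and restore larger native elements if neither does.

6. Repeat the key constructs and references in cells lacking the endogenous protein, because delivery in wild-type cells does not establish sufficiency. Lysine-plus-motif rhodopsin stays mostly in the cell body of knockout rods.

Put all four versions and the alanine control in your first cloning order, and judge the motif by comparing basic residue plus motif with the native stub.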